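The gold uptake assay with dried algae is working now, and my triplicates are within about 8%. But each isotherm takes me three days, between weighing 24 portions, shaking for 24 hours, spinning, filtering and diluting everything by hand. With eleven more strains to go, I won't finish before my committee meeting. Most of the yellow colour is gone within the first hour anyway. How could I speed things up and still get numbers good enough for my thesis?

I'd screen all eleven strains at two concentrations, then run full isotherms only on the best two or three. Use one low concentration to compare affinity and one high enough to saturate your current strain. In duplicate, that is 44 tubes, or about two of your present runs.

First, check whether you can shorten the shaking by measuring dissolved gold at 1, 2, 4 and 24 hours at your highest concentration. Colour alone can mislead, because algae can reduce yellow gold(III) to colourless gold(I) that may stay in solution. If an early point is within about 5% of the 24 hour uptake, use that time and confirm it on your finalists. If uptake keeps climbing, keep 24 hours and start a new batch each day while processing the previous one.

To cut the weighing, grind and sieve each strain alike, make a fresh suspension at about 10 g/L, and dispense it while stirring with a wide-bore tip. Using 1 mL in a final 10 mL gives 1 g/L, but match your existing dose and pH. Dry and weigh three larger aliquots to check delivery. If a strain clumps or floats, weigh roughly the target amount and record the exact mass.

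You can probably drop the spin and use a 0.2 µm syringe filter directly. Compare both methods on a few samples, and watch for pink or purple filtrates, which mean gold nanoparticles are getting through. Dilute in one step into tubes prefilled with dilute HCl from a repeating dispenser, since gold keeps poorly in nitric acid alone.

For the isotherms, ten concentrations run singly, with one in triplicate, will halve your tubes and still define the curve. Your 8% agreement is fine for a thesis, though strains within about 10 to 15% should count as tied. Include an algae-free control and your original strain in every batch so that days are comparable. This should take about two weeks.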